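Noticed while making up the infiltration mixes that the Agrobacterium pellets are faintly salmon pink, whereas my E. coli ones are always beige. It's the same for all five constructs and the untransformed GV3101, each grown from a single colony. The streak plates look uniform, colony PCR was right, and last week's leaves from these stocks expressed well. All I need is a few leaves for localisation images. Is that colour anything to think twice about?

No, a faint salmon pink pellet is normal for Agrobacterium, including GV3101. Seeing it in the untransformed strain too, with uniform plates and good expression last week, leaves no reason to suspect your cultures.

Go ahead with your usual mixes. For localisation, I'd do this:

1. Resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave for about two hours at room temperature.
2. Infiltrate at an OD600 of 0.1 to 0.3 per strain, using two leaves per construct.
3. Image at two to three days, choosing moderately bright cells, since heavy overexpression can distort localisation.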